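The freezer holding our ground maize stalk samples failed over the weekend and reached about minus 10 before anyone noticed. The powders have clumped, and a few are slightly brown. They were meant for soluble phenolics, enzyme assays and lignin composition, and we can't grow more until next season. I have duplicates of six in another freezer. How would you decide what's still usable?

Lignin composition should be fine, soluble phenolics are doubtful, and enzyme activities are the likeliest loss. Clumping suggests moisture, and browning suggests phenolic oxidation, which can proceed at minus 10.

Move everything to minus 80, noting each tube's color and freezer position. Then run the six duplicates beside their warmed partners in one batch, enzymes first, followed by phenolic profiles and lignin. Include a brown sample if one has a duplicate, and compare on dry weight.

Keep each measurement whose pairs agree within normal assay variation, say 10 to 15%, and well below your expected treatment effect. A consistent loss may still allow relative comparisons, provided warming isn't confounded with treatment. If losses are erratic, drop that measurement. I'd reserve the brown powders for lignin, using thioacidolysis after thorough solvent washing.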